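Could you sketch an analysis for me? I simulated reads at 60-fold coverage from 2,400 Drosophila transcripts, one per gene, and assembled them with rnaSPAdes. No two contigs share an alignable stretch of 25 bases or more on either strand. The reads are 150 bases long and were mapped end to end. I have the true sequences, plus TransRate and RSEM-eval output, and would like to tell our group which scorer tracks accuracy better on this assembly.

Your contigs share no stretch anywhere near the length of a read, so a read mapped end to end cannot fit two of them. That makes the ordinary comparison appropriate.

It matters because these tools allocate ambiguous reads probabilistically. In assemblies where one contig contains another, the smaller can be stripped of reads and scored at the bottom despite being correct. Those contigs can decide which scorer looks better, and one then reports results both including and excluding them. Your contigs have no rivals for their reads, so a single analysis will do.

1. Align the contigs to the true fly transcripts and keep reciprocal best pairs. Record how many contigs are left over, without calling them errors or assigning them zero accuracy.

2. For each pair, divide the correct bases by contig length to get P, and by transcript length to get R. Your accuracy measure is F = 2PR/(P + R).

3. Join both scores to that table so the tools are assessed on the same contigs. Leave negative RSEM-eval impact scores as they are.

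4. Draw each score against F as a routine check. Keep the low scorers. Here they reflect a tool's judgement of a contig's own read evidence, and whether that judgement is right is what you are testing.

5. Calculate one Spearman correlation per tool over the whole table, using average ranks for ties, and subtract one from the other.

6. Resample contigs with replacement a few thousand times, keeping each contig's F and two scores together. Recalculate the difference each time, and take the 2.5th and 97.5th percentiles as its interval.

7. Show your group the contig count, both correlations, and the difference with its interval.

If the interval excludes zero, you can say which tool tracks accuracy better here. Limit the claim to this assembly, since one rich in overlapping isoforms could behave differently.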